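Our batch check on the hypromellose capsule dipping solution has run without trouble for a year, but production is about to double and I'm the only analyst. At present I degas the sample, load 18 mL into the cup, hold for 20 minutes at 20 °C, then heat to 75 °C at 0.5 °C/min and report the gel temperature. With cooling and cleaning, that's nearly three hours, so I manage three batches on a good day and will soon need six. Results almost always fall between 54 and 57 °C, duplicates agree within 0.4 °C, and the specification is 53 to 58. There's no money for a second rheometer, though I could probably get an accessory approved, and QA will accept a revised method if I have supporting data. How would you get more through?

I'd shorten the temperature programme first. Your ramp takes 110 minutes, and only about 20 of those cover temperatures that matter. Keep 0.5 °C/min through the transition, since speeding up there in an 18 mL cup will shift the result.

1. Try a five-minute hold at 20 °C, heat at 3 °C/min to 45 °C, and hold for eight minutes so the sample catches up. Then ramp at 0.5 °C/min to 60 °C. That totals about 51 minutes. Check old curves first, and start the slow section earlier if your calculation needs more baseline or the initial dip in modulus begins below 45 °C.
2. Ask for a second cup and bob, so one set can soak while the other runs, and degas the next sample meanwhile. Clean with cold water, which dissolves hypromellose. With a 20-minute changeover, six batches take about seven hours, much of it unattended.
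3. Pilot it on one batch in duplicate. If the result shifts, lengthen the 45 °C hold. If the 20 °C hold proves important, do it beforehand in a water bath.
4. Agree acceptance criteria with QA before collecting data. I'd propose about ten batches by both methods, with the confidence interval for the mean difference inside ±0.5 °C and duplicates still within 0.4 °C. Include samples adjusted to fall near both specification limits. Start now, while you have spare capacity, as each routine run supplies half a pair.
5. Write in that the ramp continues if no gel point appears by 60 °C, and that results within 0.5 °C of a limit are decided by the original method. Anything out of specification still follows your normal investigation.

If that is too tight, or cooling the jacket is the bottleneck, spend the accessory money on a Peltier plate with a solvent trap instead. It takes 1 to 2 mL, cools in minutes and wipes clean, so 45 minutes per batch is realistic. It needs fuller validation, because edge drying and the geometry change can both move the result.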